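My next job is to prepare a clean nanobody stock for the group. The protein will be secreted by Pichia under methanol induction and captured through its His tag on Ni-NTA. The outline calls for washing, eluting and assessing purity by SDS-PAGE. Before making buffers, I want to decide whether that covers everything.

A good gel won't tell me whether yellow pigment has come along, as it can with Pichia nanobodies. It survives imidazole washing, and hands-on experience says high salt and Triton X-100 would waste my time. What removes it is lauryldimethylamine N-oxide (LDAO), with no noticeable cost in protein. I'll concentrate a small trial eluate and look for absorbance at 350–500 nm. If there is none, ordinary washes will do. If it's there, I'll follow the main column's imidazole wash with 20 column volumes of 1% LDAO, rinse with 30 of detergent-free buffer, and elute.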